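"Blocking respiration stops these cells dividing" is a tempting reading when antimycin A arrests heart-derived cells. Yet other lots of this inhibitor can leave growth almost untouched. What distinguishes them is unknown, and repeats from one vial only reproduce that lot's effect.

Equally, medium from blood cells exposed to alpha-1-antitrypsin curbs an inflammatory signal with only some preparations of that protein, probably those whose purification frees a reactive sulfur group. Both outcomes follow the source of a material.

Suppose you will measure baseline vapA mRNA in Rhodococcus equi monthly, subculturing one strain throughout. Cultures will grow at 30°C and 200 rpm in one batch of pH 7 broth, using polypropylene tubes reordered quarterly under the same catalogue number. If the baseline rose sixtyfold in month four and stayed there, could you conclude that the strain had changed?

A supply is being replaced without overlap, so its uncontrolled properties can produce a sudden, lasting shift.

| Case | Looks constant | May change | Prematurely credited |
|---|---|---|---|
| Antimycin | Dose | Lot | Blocked respiration |
| Antitrypsin | Concentration | Preparation | The protein in any form |
| vapA | Catalogue number | Tube lot | An altered strain |

The cases share a pattern, with no known common mechanism. In this system, some plastic lots switch on vapA despite the cool temperature, to about seventy times its level in glass, so you might discard a sound strain.

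Split one glass-grown starter between glass and several current tubes at 30°C, matching fill and shaking. High expression only in plastic would implicate the tubes. For routine baselines, use glass from the starter onward, and accept a plastic lot only when it matches glass within replicate variation.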